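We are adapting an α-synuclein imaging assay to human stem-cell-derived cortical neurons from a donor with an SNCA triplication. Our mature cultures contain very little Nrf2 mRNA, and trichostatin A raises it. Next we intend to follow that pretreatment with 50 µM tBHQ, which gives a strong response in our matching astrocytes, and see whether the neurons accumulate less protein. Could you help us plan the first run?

Your tBHQ dose comes from astrocytes, which tolerate oxidants far better than neurons. In de-repressed mouse neurons, even 10 µM can activate Nrf2 yet leave α-synuclein unchanged, possibly through offsetting oxidative stress.

Before imaging, test 1, 10 and 50 µM tBHQ against 5, 50 and 250 nM CDDO-TFEA for 8 hours. At equivalent astrocyte Srxn1 induction, select whichever spares astrocyte-free neurons from Jun induction and from death at 24–48 hours. Apply that after trichostatin A. Nanomolar CDDO-TFEA lowers α-synuclein this way in mouse cultures, but your human cells need their own confirmation.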